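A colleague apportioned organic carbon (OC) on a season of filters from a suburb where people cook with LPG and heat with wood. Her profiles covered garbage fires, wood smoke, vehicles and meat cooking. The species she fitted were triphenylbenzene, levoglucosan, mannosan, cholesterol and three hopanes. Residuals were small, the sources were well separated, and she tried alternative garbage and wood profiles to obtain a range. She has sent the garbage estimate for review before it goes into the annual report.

In a chemical mass balance, a missing source distorts the others through the fitted species that it shares with them. Its importance is therefore measured by its share of each fitted marker: its marker-to-OC ratio times its OC, divided by the ambient marker concentration.

Gas combustion becomes a concern when PAHs and n-alkanes are fitted alongside triphenylbenzene. It can supply a large part of the PAHs with very little OC, and garbage burning can swell to cover them when the gas profile is absent.

Her fit contains neither the shared combustion PAHs, such as benzo[ghi]perylene, nor any n-alkanes. Her markers come from burning plastic, burning wood, meat and lubricating oil, and LPG cooking flames contribute little to any of them. There is thus no appreciable gas signal for garbage to absorb. The small amount of OC from LPG simply stays in the unapportioned remainder.

Her four-source model is appropriate, and she has already done the routine checks. The garbage estimate can go into the report with the range she calculated.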